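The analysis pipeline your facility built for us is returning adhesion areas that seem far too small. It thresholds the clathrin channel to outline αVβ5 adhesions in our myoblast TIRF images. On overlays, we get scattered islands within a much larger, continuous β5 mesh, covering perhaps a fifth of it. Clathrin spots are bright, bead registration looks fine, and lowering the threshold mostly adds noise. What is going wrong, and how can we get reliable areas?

The pipeline is outlining the wrong channel, which we need to correct. Large αVβ5 meshes in myoblasts can be mostly clathrin-free, with lattices scattered through them, so your islands are probably real, and no clathrin threshold will recover the whole adhesion.

1. Segment β5 instead. Subtract background with a radius wider than the mesh strands, smooth by about one pixel and try Otsu thresholding within each cell. Leave holes unfilled.
2. Exclude focal adhesions using paxillin, if available. Shape and position are less reliable substitutes. In future experiments, add stonin1, which marks the mesh but not focal adhesions.
3. Report β5 area relative to cell footprint. Measure clathrin coverage separately, as clathrin-positive area inside the mesh divided by total mesh area.
4. Validate against about ten hand-outlined cells across conditions, then freeze the settings and reprocess everything, since coverage varies too much for a correction factor.

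If thresholding fragments dim strands, train an ilastik pixel classifier.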